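The S94A mutation in the gene regulator YAP is meant to reveal which responses need its partner TEAD. However, it also weakens association with another partner, SRF. In mammary cells it can abolish responses that removing TEAD actually increases. Any tool that disturbs a shared part risks assigning the damage to the wrong function.

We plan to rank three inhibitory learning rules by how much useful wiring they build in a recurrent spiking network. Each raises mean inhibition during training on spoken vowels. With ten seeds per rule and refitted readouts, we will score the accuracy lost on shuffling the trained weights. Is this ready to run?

The score assumes a selective intervention, yet weights, like YAP's binding surface, serve more than one purpose. Shuffling corresponds to the mutation, learned structure to TEAD, and the fit between each neuron's inhibition and its drive to SRF. Losing that fit probably destabilises firing, so the winning rule might simply produce the most fragile network.

Revise the plan, since a collapse after shuffling does not show that learned connectivity produced the gain. The biologist can deplete TEAD separately, but here you must build a network that never learned. For each rule, measure g, the ratio of mean inhibitory to excitatory charge per spike. Draw from the initial weight distribution, multiply inhibition by g_trained/g_initial, and freeze it. Verify similar firing statistics and refit the readout. Rank the rules by their advantage over these controls, which may be close to zero.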